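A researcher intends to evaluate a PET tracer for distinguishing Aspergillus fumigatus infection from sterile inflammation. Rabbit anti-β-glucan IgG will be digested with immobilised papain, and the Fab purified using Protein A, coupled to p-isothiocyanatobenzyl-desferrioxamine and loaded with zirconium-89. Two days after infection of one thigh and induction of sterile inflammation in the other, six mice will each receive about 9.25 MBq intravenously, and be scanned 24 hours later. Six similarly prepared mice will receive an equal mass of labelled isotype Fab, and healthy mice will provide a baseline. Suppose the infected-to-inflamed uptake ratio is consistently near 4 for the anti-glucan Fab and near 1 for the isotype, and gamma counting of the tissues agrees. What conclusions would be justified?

The results indicate that the tracer distinguishes infection from sterile inflammation by binding β-glucan. Each mouse provides its own inflamed comparison, and the isotype ratio near 1 shows that leaky vessels, nonspecific Fab retention or released zirconium do not explain the fourfold contrast. Gamma counting confirms that the difference is present in the tissues.

One possible concern is that the isothiocyanate chelator reacts with lysines and could obstruct the binding site. Such damage would reduce specific uptake and push the ratio towards that of the isotype, so it could not create the observed difference. Had both ratios been near 1, it would have been a plausible explanation for failure. Here, the labelled Fab evidently retains enough binding to work, whether or not it has lost some affinity.

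The straightforward conclusion therefore holds. In this mouse thigh model, the zirconium-89 anti-glucan Fab accumulates in an antigen-specific manner at sites of A. fumigatus infection and distinguishes them from sterile inflammation, with about fourfold contrast 24 hours after injection.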